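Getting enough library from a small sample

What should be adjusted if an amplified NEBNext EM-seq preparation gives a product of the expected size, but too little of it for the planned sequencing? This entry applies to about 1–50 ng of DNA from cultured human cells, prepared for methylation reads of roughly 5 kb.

Look at denaturation before blaming the input. Long fragments give more library in about 67% formamide at 80 °C than in the customary 20% at 85 °C, although the reason remains unsettled.

At the cleanup after oxidation, reduce the elution to 6.6 µL and add 13.4 µL of formamide. Incubate for 10 minutes at 80 °C and transfer promptly to ice. APOBEC copes with this formamide once it is diluted to about 13%, so skip any further purification and add the deamination mix to a final 100 µL.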